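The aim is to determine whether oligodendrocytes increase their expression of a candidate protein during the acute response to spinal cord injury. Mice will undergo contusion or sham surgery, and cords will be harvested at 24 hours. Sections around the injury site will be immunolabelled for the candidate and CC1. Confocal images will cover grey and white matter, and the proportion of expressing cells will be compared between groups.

Cell identity will be established before expression is compared. Contusion can cause nearby grey matter neurons to stain with CC1, so colocalisation alone could attribute their protein to oligodendrocytes. Neither normal sham staining nor clean control IgG excludes this possibility.

Sampling will be stratified by tissue compartment and matched for distance from the epicenter. White matter oligodendrocytes will be defined by CC1. Grey matter oligodendrocytes must additionally show nuclear SOX10.

As evidence on the frequency and reach of neuronal labelling is scant, we will measure cell-by-cell overlap of CC1, NeuN and the candidate in both groups. Soma size and nuclear appearance will also be recorded, since loss of NeuN after trauma does not make a cell glial.

Each animal will contribute separate positive fractions for neurons and verified oligodendrocytes. We will claim oligodendrocyte induction in grey matter only if it persists in the verified population. A white matter effect will support conclusions about that compartment alone. Any unverified grey matter signal will be attributed to cells of undetermined type, possibly neurons.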